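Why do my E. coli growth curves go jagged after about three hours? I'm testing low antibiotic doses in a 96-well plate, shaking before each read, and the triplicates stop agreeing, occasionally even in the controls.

The likeliest cause is cells clumping or settling unevenly. By three hours there are enough for aggregates drifting through the beam to make the reading jump, and a brief shake won't disperse them. Low antibiotic doses can worsen this, particularly beta-lactams and quinolones, which cause filamentation. Since the controls sometimes misbehave too, I'd fix the mixing first. Shake continuously between reads, using double orbital mode if available, with about 150 µL per well. Start from a well-dispersed culture at around OD 0.01, and average several positions per well if your reader allows it.

Condensation on the lid is the next suspect, and it also takes a few hours to develop. Prewarm the plate, medium and lid, and set the top heater a degree or two warmer if you can. Otherwise, coat the inside of the lid with 0.05% Triton X-100 in 20% ethanol, drain it and let it dry in a sterile hood.

Bubbles and evaporation are the other possibilities. Bubbles give sudden spikes or steps in single wells, so reverse pipette and check before starting. Evaporation gives smoother disagreement, mostly near the edges, so fill the outer wells with water and scatter your triplicates across the interior.

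To tell these apart, include several medium-only wells and pull the plate as soon as the noise starts. Look at the lid immediately, check the wells for flecks, pellets or bubbles, then reread with the lid off. Noisy blanks or improvement without the lid point to condensation. If the replicates only agree after pipette mixing, it's clumping or settling, and a drop under the microscope will show any aggregates or filaments. Your existing blank traces may already give you a clue.

If it persists, grow the key doses in shaken flasks and read samples by hand. Check those doses with colony counts too, because filamenting cells keep adding OD without dividing, so even a smooth curve can hide an antibiotic effect.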